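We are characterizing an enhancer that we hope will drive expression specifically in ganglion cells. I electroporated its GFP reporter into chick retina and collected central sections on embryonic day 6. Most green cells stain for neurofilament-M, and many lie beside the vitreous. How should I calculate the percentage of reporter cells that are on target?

Young chick retinal neurons of every class pass through a neurofilament-M-positive phase, and amacrine and horizontal precursors also travel toward the vitreous. An enhancer active in any newborn neuron could therefore look specific in your images.

Restain for Islet1, Prox1 and choline acetyltransferase (ChAT). Count GFP cells that contain Islet1 but neither Prox1 nor ChAT, divide by all GFP cells, and multiply by 100. Prox1 excludes horizontal cells, while ChAT excludes the cholinergic amacrine cells emerging on day 6. The supporting evidence is largely qualitative, so check your estimate against Brn3a.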